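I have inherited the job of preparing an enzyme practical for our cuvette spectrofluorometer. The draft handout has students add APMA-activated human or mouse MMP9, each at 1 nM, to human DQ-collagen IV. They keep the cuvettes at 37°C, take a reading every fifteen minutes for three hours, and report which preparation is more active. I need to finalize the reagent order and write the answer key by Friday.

I should order DQ-gelatin and base the activity comparison on that. As drafted, the exercise will probably give a rising human curve and a mouse curve lying on the blank, and students will conclude that the mouse enzyme is dead. Yet mouse MMP9 that cuts gelatin reportedly leaves human collagen IV without detectable digestion at 1 nM. Moving from wells to cuvettes leaves that pairing unchanged.

The revised handout will use 25 µg/ml gelatin, frequent readings over 30 minutes, and a cuvette without enzyme. I will start from 0.25 nM human and 1 nM mouse enzyme, then use dilutions to find the proportional range on our instrument. Those starting amounts do not imply a fourfold activity difference. Students will calculate (sample slope − blank slope) / enzyme concentration, and the key will specify that the answer applies to gelatin.

I might keep collagen as a demonstration, but the evidence is slim and the mechanism unknown. I will run both enzymes on both substrates myself before promising anyone a flat line.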